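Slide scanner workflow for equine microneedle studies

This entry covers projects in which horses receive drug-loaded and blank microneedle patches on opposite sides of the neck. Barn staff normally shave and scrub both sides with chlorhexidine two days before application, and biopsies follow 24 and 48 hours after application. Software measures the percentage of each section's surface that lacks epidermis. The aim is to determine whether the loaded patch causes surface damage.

1. Do not take a rested, normal-looking neck as undamaged. These biopsies fall three to four days after shaving and scrubbing, when microscopic ulcers and inflammation may be present on both sides.

2. Before work starts, request gentle clipping, with shaving deferred until directly before biopsy. This should reduce background inflammation, but it has yet to be verified.

3. Run pilot biopsies under the chosen preparation, because how often ulcers occur and how fast they heal are not established.

4. At both time points, include prepared skin without a patch and unprepared skin. Blank patches alone cannot separate needle injury from preparation injury.

5. Keep preparation and local anaesthesia uniform across patch sites, so that handling does not mimic a drug effect.

6. Review scans blind and compare epidermal loss within each horse. The software measures gaps whatever their cause, so assign to the drug only loss beyond that in blank and prepared controls.

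7. When controls are ulcerated and no difference emerges, record epidermal safety as undetermined. Existing damage may have covered up a real effect.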